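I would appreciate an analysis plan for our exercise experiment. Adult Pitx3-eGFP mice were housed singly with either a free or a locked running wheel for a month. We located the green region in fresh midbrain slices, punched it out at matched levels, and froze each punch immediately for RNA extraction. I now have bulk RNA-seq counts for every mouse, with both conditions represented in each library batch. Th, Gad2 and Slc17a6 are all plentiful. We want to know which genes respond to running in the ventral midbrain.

A hasty reading would mistake Gad2 and Slc17a6 for contamination and throw away good samples. That worry belongs to adult cells dissociated and sorted on Pitx3-eGFP to represent dopamine neurons. The reporter also labels neurons with little dopamine transporter, many of them non-dopaminergic, and isolation can turn that minority into a majority.

Your punches were frozen whole. Fluorescence only guided the dissection, so no cell had to survive digestion or pass a gate. GABA and glutamate neurons are normal residents of the region you are asking about. You can use the standard analysis, with no extra reporter or recovery correction.

1. Check RNA quality, mapping rates and sample clustering.

2. Filter out genes with very few counts, and give the remaining raw counts to DESeq2 or edgeR.

3. Model library batch and wheel condition, treating each mouse as one replicate.

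4. Report fold changes for running against locked wheels, with false discovery rate control.

Describe the findings as expression changes in ventral midbrain tissue, just as you framed the question.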